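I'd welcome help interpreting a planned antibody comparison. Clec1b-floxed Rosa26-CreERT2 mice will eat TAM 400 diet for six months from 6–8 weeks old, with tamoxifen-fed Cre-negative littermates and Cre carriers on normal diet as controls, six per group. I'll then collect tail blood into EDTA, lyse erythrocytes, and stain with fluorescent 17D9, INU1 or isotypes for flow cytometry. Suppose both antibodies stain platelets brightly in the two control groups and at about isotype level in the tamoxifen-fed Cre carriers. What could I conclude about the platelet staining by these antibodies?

The natural reading is that both antibodies need CLEC-2 to stain platelets. For that to be wrong despite good controls, something peculiar to the tamoxifen-fed Cre carriers would have to mislead, since the two brightly stained groups already exclude tamoxifen alone and the Cre allele alone.

Incomplete deletion is one candidate, because dietary dosing varies with intake. However, megakaryocytes that escaped recombination would produce positive platelets, leaving a bright subpopulation that could be mistaken for off-target binding. They could not produce a false loss of staining. Mouse platelets last roughly five days, so six months also allows dozens of rounds of replacement. Staining at isotype level indicates that any remaining CLEC-2 is too scarce to matter here.

A step the controls cannot check is whether the negative events in the deleted mice really are platelets. Prolonged CLEC-2 loss or Cre activity could alter blood counts, and lysed blood contains debris of similar size. Yet debris would have to replace nearly the whole platelet population to erase a bright signal. A moderate fall in platelet count would not do that, and an ordinary CD41 gate settles the identity of the events.

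The result would therefore support the conclusion that platelet staining by both 17D9 and INU1 is Clec1b-dependent and specific for CLEC-2, with no appreciable off-target binding at the concentrations and conditions used. It would also show that the diet effectively removed platelet surface CLEC-2. That conclusion applies to platelets, and any leukocyte staining would need the same comparison within its own gate.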